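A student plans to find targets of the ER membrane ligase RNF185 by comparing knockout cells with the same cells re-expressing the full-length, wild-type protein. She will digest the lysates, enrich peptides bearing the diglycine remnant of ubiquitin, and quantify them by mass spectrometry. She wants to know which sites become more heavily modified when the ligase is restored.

**1. How does her signal arise?** The restored ligase ubiquitinates proteins through its own RING, and trypsin leaves diglycine on the modified lysines.

**2. When would short ligase fragments deserve testing?** They belong beside the long construct when a membrane ligase is fused to UBE2M to tag partners with NEDD8. For AMFR, the full RING deletion labels poorly in that format, while short CUE-containing fusions work.

**3. Should she change her construct?** No. Her measurement needs native ligase activity and involves no engineered NEDD8 transfer. She should rescue with full-length RNF185.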